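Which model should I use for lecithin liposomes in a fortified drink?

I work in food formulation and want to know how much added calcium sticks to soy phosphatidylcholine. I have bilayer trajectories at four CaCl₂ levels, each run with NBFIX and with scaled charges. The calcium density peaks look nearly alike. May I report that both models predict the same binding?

Best answer: Density peaks come from sorting ions by depth, which lumps hydrated calcium together with calcium gripping a lipid. On phosphatidylcholine, NBFIX suppresses that grip, so similar peaks can conceal far less binding.

In every frame, count the ions within 0.325 nm of any phosphate or ester carbonyl oxygen, each ion once. Average, then divide by the lipids in both leaflets. Compare the models by plotting this against bulk concentration, which is 55.5 M times the calcium-to-water ratio farthest from the bilayer. If you later add phosphatidylserine, include its carboxylate oxygens, and do not presume the same ranking.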